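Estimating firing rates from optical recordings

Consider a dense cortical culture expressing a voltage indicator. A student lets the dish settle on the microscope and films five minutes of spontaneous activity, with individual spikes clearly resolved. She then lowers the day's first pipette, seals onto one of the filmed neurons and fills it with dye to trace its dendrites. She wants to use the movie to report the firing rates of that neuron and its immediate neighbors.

Each rate is simply the cell's spike count divided by 300 seconds, after the usual checks for bleaching and detection errors. A delay is needed when activity is measured after a nearby pipette approach, because sealing provokes a calcium wave that temporarily makes some neighbors more excitable. In that case, one allows 5 to 10 minutes from the most recent seal. This movie, however, ended before any pipette entered the bath. The later seal cannot have influenced it, and the student can use the entire recording for every cell.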